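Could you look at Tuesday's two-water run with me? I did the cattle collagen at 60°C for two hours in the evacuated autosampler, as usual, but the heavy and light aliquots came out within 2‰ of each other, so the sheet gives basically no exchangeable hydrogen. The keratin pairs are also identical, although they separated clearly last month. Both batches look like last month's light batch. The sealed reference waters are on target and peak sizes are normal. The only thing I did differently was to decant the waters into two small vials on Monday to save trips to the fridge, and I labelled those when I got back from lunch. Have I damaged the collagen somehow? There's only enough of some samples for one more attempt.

Your collagen is very probably fine. My bet is that both small vials contained light water, through decanting from the same bottle twice. The keratin also failed to separate, and everything resembles last month's light batch. Simply swapping the labels would have reversed the separation, and two hours at 60°C is your usual treatment. The sealed references show that the instrument is working, but say nothing about those vials.

Before using any more sample, measure the water in both vials against both stock bottles. If both vials read light and the stocks differ as expected, you have your answer. If the heavy stock also reads light, replace it. If the vials have been emptied, run keratin pairs with water fresh from each stock.

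Should the heavy vial really be heavy, its vapour probably didn't reach the samples, or the label was lost afterwards. Look for a blocked syringe, closed valve or leak, and for any exposure to room air before analysis. This would fit if your lab moisture resembles the light water.

Either way, hold back the scarce samples until keratin and a spare collagen separate properly, with the keratin matching last month. With your method, expect collagen pairs to differ by only about 5–10% of the gap between the waters, as the familiar 17–25% exchangeable hydrogen comes mostly from offline equilibration. Labs differ on this, so check against your earlier good collagen runs. Label new vials before filling them, open one stock at a time, and cap them tightly with little headspace. Put a keratin control first in the real run so you can stop if it looks wrong.

Discard Tuesday's calculated exchangeable fractions and corrected values, but keep the raw data. If the vials match the light stock, those are valid light equilibrations, so the scarce samples may need only the heavy half. Include both treatments of the spare collagen to check that the two days agree. For anything that runs out, you can apply the mean exchangeable fraction of the other cattle collagens to Tuesday's result, with a slightly larger uncertainty.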